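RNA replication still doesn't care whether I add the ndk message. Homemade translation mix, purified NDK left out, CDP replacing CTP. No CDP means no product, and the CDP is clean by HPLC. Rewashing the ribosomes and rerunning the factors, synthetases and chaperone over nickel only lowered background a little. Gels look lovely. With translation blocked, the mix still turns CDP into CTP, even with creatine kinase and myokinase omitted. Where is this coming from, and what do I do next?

My best bet is E. coli NDK in your chaperone, if that's trigger factor, which can retain NDK activity even through stringent repurification. Translation doesn't need it, so leave it out and retest with and without message. NDK is so fast that amounts invisible on a gel can supply enough CTP. Other host kinases, such as adenylate kinase, are the next candidates.

Preps vary, so if background remains, find the source before purifying again:

- Incubate each component at its working concentration with 1 mM each of CDP and ATP, and measure CTP by HPLC at 0, 15 and 60 minutes. Include buffer alone, tRNA, the replicase and any bought enzymes. Test pools first, then split them, expecting more than one source.
- Add about 100 µM Ap5A to the positives. Strong inhibition points to adenylate kinase.
- Give offending proteins two stringent nickel passes, washing with high salt and nonionic detergent, then anion exchange or gel filtration if needed. Choose fractions by low kinase activity, since the gel won't tell you.
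- If it's the ribosomes, wash twice in ribosome buffer with 0.33 M KCl and 1% Triton X-100, then exchange into low salt. Failing that, use a sucrose gradient or hydrophobic chromatography.

Cleaning can lower translation yield, so keep some current mix for expression checks.

If activity persists everywhere, prepare the worst offenders from an ndk deletion strain, which is viable. Meanwhile, lower the CDP and sample earlier, because replication needs little CTP and the background may already saturate it.

Also titrate purified NDK into the reaction. If it stimulates replication but the message doesn't, check that the message makes active enzyme. If neither helps, CTP isn't limiting yet.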